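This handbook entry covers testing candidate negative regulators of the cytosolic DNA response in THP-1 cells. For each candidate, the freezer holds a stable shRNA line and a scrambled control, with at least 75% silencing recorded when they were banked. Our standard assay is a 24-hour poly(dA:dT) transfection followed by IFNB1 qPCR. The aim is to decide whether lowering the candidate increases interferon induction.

1. Give both lines mock treatment and DNA, and assay the candidate alongside IFNB1 in every harvest. This matters most, because stimulation can restore a silenced transcript even when scrambled cells show no change. The banking record cannot reveal that. Evidence for such recovery is limited, so check each line.
2. Calculate ΔCq as gene Cq minus reference Cq. For each treatment, the candidate's remaining fraction is R = 2^−(ΔCq_shRNA − ΔCq_scrambled).
3. Test the shRNA-by-treatment interaction on ΔCq for both genes. Plot against mock-treated scrambled cells to show which line shifted.
4. If stimulated R nears 1, record unchanged IFNB1 induction as inconclusive and move to knockout or an acute inhibitor, since neither relies on silencing. Overexpression should blunt induction if the candidate is a suppressor.
5. Track mRNA and protein across times and doses to find sustained depletion with an unsaturated response. Protein that stays low throughout excludes recovery as the explanation.
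6. Use cGAMP or STING knockout before naming STING, because poly(dA:dT) can also engage RIG-I.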